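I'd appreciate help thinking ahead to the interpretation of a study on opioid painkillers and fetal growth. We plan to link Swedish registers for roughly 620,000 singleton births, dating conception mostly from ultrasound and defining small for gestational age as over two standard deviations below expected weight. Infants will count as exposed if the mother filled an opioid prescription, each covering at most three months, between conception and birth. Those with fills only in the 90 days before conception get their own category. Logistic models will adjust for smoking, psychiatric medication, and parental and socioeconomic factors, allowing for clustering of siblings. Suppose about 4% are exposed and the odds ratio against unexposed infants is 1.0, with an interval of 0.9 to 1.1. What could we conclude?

A dispensing date does not establish when tablets were taken. Pills collected before conception could be used during pregnancy, but those mothers have their own category and so do not contaminate the reference group. Use of older leftovers would barely affect a reference group approaching 600,000 births.

Conversely, some exposed mothers will take nothing, or start only after delivery. Fills just before birth cover a small part of the window, and even substantial non-use would hide little. If, roughly, a quarter of the exposed took nothing during pregnancy, a true odds ratio of 1.3 would still appear as about 1.2, outside the interval. Reducing it to 1.0 would require nearly all to be misclassified.

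Residual confounding could conceal harm if opioid recipients were otherwise at lower risk, but underlying illness and incompletely recorded smoking would more likely raise the estimate.

With about 25,000 exposed infants, the result would be an informative null: filling an opioid prescription during pregnancy is not associated with a material increase in small-for-gestational-age birth after adjustment, and odds more than about 10% higher are poorly supported. This applies to prescribing as it typically occurs in Sweden, without settling the effects of prolonged or high-dose use in a small subgroup.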